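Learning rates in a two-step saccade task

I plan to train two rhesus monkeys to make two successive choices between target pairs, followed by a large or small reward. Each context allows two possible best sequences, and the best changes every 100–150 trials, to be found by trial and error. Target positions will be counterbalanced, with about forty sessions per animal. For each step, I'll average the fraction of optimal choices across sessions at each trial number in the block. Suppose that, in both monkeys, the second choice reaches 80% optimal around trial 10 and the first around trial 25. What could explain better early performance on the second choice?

In trial-and-error learning, a reward strengthens the choices that preceded it, usually acting most strongly on the most recent. Your second choice is followed directly by the outcome. The first is separated from it by a delay and another decision, and its payoff depends on getting that decision right.

The most natural explanation is therefore that the monkeys learn backward from the reward. Early in a block, a correct first choice often leads to a small reward because the second was wrong, so its feedback is unreliable. Once the second choice is mastered, reaching the correct second pair predicts a large reward, and that prediction can reinforce the first choice. Temporal-difference learning produces this order, as does a memory trace that gives less credit to earlier actions. Your curves would fit either.

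Could averaging be misleading here? Abrupt switches at different trials in different sessions would indeed average into a smooth curve. However, both curves come from the same blocks, so if the monkeys switched to the whole sequence at once, the two would rise together. Smearing affects their shape, but would not create a lag of about 15 trials in both animals. Counterbalancing also makes a simple position preference an unlikely cause.

You could reasonably conclude that the choice nearer the reward is acquired earlier, whether learning within a single block is gradual or sudden.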